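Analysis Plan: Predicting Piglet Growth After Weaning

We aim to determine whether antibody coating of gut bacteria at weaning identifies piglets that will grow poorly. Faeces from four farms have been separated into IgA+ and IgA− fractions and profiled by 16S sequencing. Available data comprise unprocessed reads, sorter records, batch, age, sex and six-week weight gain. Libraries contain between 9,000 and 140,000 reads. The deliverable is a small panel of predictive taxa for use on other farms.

**Primary technical covariate.** Before any subsampling, we will store each piglet's rel_depth, defined as log2(IgA+ reads / IgA− reads). Coating scores can retain this imbalance despite rarefaction, so a predictor could learn a sequencing pattern that fails elsewhere. Because evidence on its magnitude is limited, we will estimate its influence here.

**Scoring.** Rarefied proportions plus a pseudocount will give index = −(log pos − log neg) / (log pos + log neg). Sparse taxa will be excluded. PERMANOVA on Euclidean distances will assess rel_depth and batch.

**Panel selection.** Within training folds, we will fit index ~ growth group + rel_depth + batch + farm + age + sex. Eligible taxa must pass false discovery control and bootstrapping, and keep their effect when zeros are excluded.

**Validation.** On held-out farms, the panel must improve on a model containing only the covariates. We will report selection with and without rel_depth, and compare imbalance with sorted cell counts, since it could reflect true coating.

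**Stopping rule.** If growth groups scarcely overlap in rel_depth, panel development will await resequencing to comparable depths.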